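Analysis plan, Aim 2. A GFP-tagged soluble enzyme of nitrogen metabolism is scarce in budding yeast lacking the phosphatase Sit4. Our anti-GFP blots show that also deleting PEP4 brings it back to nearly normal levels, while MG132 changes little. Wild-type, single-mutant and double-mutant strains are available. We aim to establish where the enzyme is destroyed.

Restored abundance cannot locate degradation, because losing Pep4 might alter the nutrient signals that destabilize the enzyme. That mechanism is untested, so we will look for delivery directly. We will image all four strains with CMAC, measuring vacuolar and cytoplasmic GFP separately, and blot for free GFP near 27 kDa. We will also compare mobility with and without phosphatase treatment, since reduced phosphorylation after rescue would suggest an upstream effect. We will claim vacuolar degradation only given vacuolar accumulation and Pep4-dependent GFP release. Cytoplasmic rescue will be reported as possibly indirect, with the site unresolved.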